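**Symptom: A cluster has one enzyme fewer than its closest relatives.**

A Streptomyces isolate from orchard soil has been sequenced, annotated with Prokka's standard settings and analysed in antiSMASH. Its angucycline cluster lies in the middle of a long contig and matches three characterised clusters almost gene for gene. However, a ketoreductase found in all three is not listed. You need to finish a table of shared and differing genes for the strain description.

**Usual first attempt:** Most people resubmit the same GenBank file with gene finding switched on. This cannot restore the gene, because antiSMASH only predicts genes in records that have none annotated.

**Possible cause:** Prokka locates RNAs first and then excludes coding sequences that overlap them. A single unreliable tRNA prediction, on either strand, can cost you a whole enzyme.

**Remedy:**

1. Replace the input with the unannotated assembly. This is the step that matters most:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard_raw orchard.fasta`

2. Repeat this with the DNA of the three relatives, where available, since deposited annotations may have the same defect. Retain their curated names and functions.

3. Construct the table from protein similarity and gene order. Transfer the Prokka tags by coordinates and strand, and flag genes called by only one route.

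4. Use tblastn to search the assembly for the ketoreductase and any other apparent absentee. View the stretch between the expected flanking genes. If it is gene-sized and holds only a tRNA, look for an excluded coding sequence in the Prokka log, or repeat the annotation with `--cdsrnaolap`.

5. Judge any clash. Favour the enzyme if its frame is full length and close homologues occupy the same position. Doubt the tRNA if it sits antisense inside that frame, its stems are mismatched, and more typical copies exist elsewhere in the genome.

6. Label each entry as present, present with an annotation conflict, disrupted, absent or unresolved. The last applies when a sequence, such as a short reference record, ends before the expected site.

**Limits:** Evidence for this fault is narrow and does not establish its frequency, so the absence may prove real. Sequence analysis neither disproves the tRNA nor demonstrates enzyme activity. Curated annotations, and those confirmed complete across the compared regions, remain acceptable input.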